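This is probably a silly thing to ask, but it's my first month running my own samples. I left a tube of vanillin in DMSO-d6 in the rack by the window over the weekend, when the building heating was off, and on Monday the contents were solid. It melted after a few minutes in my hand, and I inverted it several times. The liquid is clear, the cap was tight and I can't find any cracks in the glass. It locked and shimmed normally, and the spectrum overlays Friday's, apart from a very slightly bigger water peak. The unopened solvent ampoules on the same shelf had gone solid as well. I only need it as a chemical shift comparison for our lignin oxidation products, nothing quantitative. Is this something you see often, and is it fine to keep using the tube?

Yes, it's fine to keep using the tube, and this is very common. DMSO-d6 freezes at about 20 °C, so a cool room is enough to turn it solid, and a windowsill in an unheated building will do it easily. The unopened ampoules froze for the same reason, and they're fine too.

You also did the right things. Freezing can leave the solute unevenly distributed along the tube, which spoils the shimming, and inverting it after thawing fixes that. Vanillin isn't harmed by freezing, and the overlay with Friday's spectrum is good evidence that nothing important has changed.

The slightly bigger water peak, near 3.33 ppm, is normal because DMSO absorbs moisture from the air and ordinary tube caps aren't perfectly airtight. That amount won't affect your comparison. When matching against your oxidation products, reference both spectra to residual DMSO at 2.50 ppm and rely on the aldehyde, aromatic and methoxy signals. The phenolic OH moves and broadens with water content and acidity, so it's a poor guide. If a match is ever ambiguous, add a little vanillin to a portion of the product sample and see whether the peaks grow or a second set appears.

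Store the tube upright and capped in a cupboard, since vanillin slowly oxidises with light and air. If it freezes again, just thaw it completely, mix and wipe the outside before it goes into the magnet. Thaw the ampoules in your hand before opening them, too, so you can pipette straight away without leaving the solvent exposed.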